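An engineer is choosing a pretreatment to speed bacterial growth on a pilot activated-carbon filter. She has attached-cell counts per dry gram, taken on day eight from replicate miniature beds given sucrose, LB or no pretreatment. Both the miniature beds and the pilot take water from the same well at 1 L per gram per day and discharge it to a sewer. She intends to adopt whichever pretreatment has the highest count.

Growth on an adsorbed sugar is capped by the nitrogen and phosphorus received. Water at concentration c and flow Q delivers cQt in time t, so a bed of mass m receives S = cQt/m. A closed flask of volume V receives only cV/m, which is why flask screens can wrongly favour nutrient-rich LB for columns. Here, however, both scales share c and Q/m, giving S = c × 8 L per gram by day eight. No supply correction is needed. She should average the replicates and adopt the highest-count pretreatment, as intended.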